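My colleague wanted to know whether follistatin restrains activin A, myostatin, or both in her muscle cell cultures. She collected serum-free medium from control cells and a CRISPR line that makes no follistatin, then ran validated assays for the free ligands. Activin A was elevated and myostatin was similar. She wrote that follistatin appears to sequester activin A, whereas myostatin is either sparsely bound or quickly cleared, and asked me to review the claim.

Taking a flat level as evidence of little binding can fail when a neutralizing antibody is used, because it may dislodge one ligand while leaving its neighbor attached. In that design, I would ask to see each ligand displaced from preformed complexes.

Her edited cells make no follistatin, however, so none remains to keep myostatin hidden. A displacement assay would add nothing. The straightforward comparison with control medium is appropriate, and her wording already allows for clearance. I told her to keep the conclusion as written.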